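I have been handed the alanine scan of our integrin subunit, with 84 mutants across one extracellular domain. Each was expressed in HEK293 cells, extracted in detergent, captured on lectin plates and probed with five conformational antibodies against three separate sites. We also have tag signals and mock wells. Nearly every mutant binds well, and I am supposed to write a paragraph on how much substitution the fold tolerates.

These signals come from molecules that dissolved in detergent and then stuck to a lectin. Either step might select a subset or alter epitope exposure, and excess reagent could hide partial losses. On cells, the same criterion might flag many times more mutants. Evidence for such gaps is narrow and their cause unproven, so I need to measure ours.

I will repeat the panel by flow cytometry on fixed, permeabilized cells. Above all, I must include the mutants that passed, since any missed defects are among them.

I will titrate both assays into the linear range on wild type and calculate binding as 100 × (mutant − mock)/(wild type − mock). After setting aside mutants with tag signals below about 40%, I will flag possible misfolding wherever all five antibodies fall below 50%. Replicates will let me classify each mutant as retained in both formats, impaired in both, or format-dependent. I will check disagreements against surface delivery.

For now, my paragraph can say only that binding survived solubilization and lectin capture.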